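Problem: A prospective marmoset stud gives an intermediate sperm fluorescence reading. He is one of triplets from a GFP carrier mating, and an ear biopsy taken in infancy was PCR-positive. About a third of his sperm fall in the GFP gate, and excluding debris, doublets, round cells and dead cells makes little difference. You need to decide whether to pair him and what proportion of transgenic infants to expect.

His birth as a triplet means that he may not be a carrier at all. Marmoset littermates exchange blood stem cells in the womb, and a sibling's cells can make an untreated biopsy PCR-positive. A non-carrier's sperm can also fluoresce despite careful gating. That observation rests on very little evidence, and protein transfer from immune cells is only a possible explanation, so resolve each case with DNA.

1. Mark him as unconfirmed if either littermate is transgenic or untested.
2. Set the percentage aside. The whole sperm peak tends to shift, and the number only describes how much of it crosses your gate. It cannot identify carriers or rank studs.
3. Grow fibroblasts from his skin, freeze and thaw them, and culture them for at least five more days to deplete blood-derived cells. Run PCR for the transgene and a host gene.
4. Process skin from a female with a male littermate in parallel. If her treated culture still contains the Y-linked gene SRY, depletion is incomplete.
5. Test his sperm DNA by PCR beside known positive and negative samples. Pair him only if both sperm and fibroblasts are positive. If both are negative, expect no transgenic infants, however bright the sperm, although germline chimerism has not been ruled out. Repeat weak or mismatched results on purified sperm, because immune cells in semen can contribute DNA.
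6. Once he is confirmed, calculate the expected carrier fraction as 1 − 0.5^n for n inherited, unlinked, hemizygous insertions. One insertion gives 50%. A mosaic founder would need test breeding instead.
7. Compare that expectation with his infants' genotypes, using fibroblasts treated in the same way.
8. Examine expression separately in the tissue you intend to study, since an inherited transgene can be silent.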